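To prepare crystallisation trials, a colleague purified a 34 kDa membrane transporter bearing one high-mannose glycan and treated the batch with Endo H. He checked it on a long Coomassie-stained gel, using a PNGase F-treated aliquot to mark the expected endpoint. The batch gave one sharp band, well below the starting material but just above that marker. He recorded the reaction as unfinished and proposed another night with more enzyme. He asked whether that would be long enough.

The reaction may already be finished. Endo H leaves one GlcNAc on the protein, whereas PNGase F takes off the whole glycan, and further Endo H will never remove that last residue. Expecting identical positions is understandable, since the difference is only 0.2 kDa. Yet it can be visible for a membrane protein of this size, because SDS binding, shape and charge influence migration too. The separation happens in the gel, so it applies to stained bands as much as to Western blots.

He should use the two products to establish what his gel resolves:

1. Take untreated transporter and denature it in 1% SDS, at room temperature if heating makes it aggregate.
2. Make three portions, leaving one undigested and giving the others Endo H or PNGase F in the appropriate buffers. Add nonionic detergent ahead of PNGase F to relieve inhibition by SDS. Confirm completion by checking that extra enzyme causes no further movement.
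3. Run the digests in adjoining lanes, with the preparative batch on the other side of the PNGase F product. Load lightly and evenly, since heavy Coomassie bands can swallow a small gap.
4. Look for a clear drop from untreated to Endo H and a much smaller drop to PNGase F, and confirm this on a second gel. Without a reproducible second step, the gel cannot tell one sugar from none.
5. Compare the batch with both standards. A match to the complete Endo H digest supports a finished reaction, even though it lies above the PNGase F band.
6. Redigest a denatured sample of the batch with PNGase F. A shift reveals remaining cleavable glycan. No shift proves little alone, because single GlcNAc stubs resist this enzyme and a small change might be missed.

Such fine resolution rests on little evidence and may not hold for every protein. The aspartate formed by PNGase F could also affect the spacing. Mass spectrometry can establish exactly what remains attached.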